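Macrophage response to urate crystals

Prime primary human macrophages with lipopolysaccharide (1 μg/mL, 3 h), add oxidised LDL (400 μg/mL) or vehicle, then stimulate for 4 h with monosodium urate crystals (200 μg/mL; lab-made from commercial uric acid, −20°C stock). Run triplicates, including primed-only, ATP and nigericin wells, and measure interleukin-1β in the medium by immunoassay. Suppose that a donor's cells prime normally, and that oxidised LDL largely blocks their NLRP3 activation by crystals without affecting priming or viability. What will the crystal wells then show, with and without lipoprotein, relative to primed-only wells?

Lipopolysaccharide induces pro-interleukin-1β and NLRP3, but differentiated macrophages release little mature cytokine without a second signal. Urate crystals supply that signal, activating NLRP3 and caspase-1. If oxidised LDL largely blocks this step while sparing priming and viability, the precursor remains available but mostly stays unprocessed inside the cells.

Laboratory-made crystals could carry endotoxin, which might be mistaken for crystal activity. To distort this comparison, however, it would have to add substantially to priming or trigger release itself. These cells have already received 1 μg/mL lipopolysaccharide for three hours, a roughly saturating dose, and plausible contamination would be orders of magnitude smaller. Macrophages also largely lack the release that monocytes show with lipopolysaccharide alone. Contamination would matter for a claim about unprimed cells, but should contribute little here.

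Oxidised LDL can itself activate NLRP3, which might raise the background enough to hide inhibition. That route depends largely on lipid uptake and intracellular cholesterol crystal formation, and usually builds over longer incubations. It would have to rival the urate response within about four hours, which is unlikely even at this high dose. A primed well with lipoprotein alone would measure any small contribution.

Crystal wells with vehicle should therefore contain clearly more interleukin-1β than primed-only wells, probably severalfold or more as a rough expectation, depending on the donor and crystal batch. Crystal wells with oxidised LDL should show much less, near or modestly above the primed-only level, since the block is incomplete. Inhibition is best expressed as the fraction of the crystal-induced increase over primed-only wells that is lost. ATP and nigericin wells should confirm that the cells can respond, with nigericin usually giving the stronger signal.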